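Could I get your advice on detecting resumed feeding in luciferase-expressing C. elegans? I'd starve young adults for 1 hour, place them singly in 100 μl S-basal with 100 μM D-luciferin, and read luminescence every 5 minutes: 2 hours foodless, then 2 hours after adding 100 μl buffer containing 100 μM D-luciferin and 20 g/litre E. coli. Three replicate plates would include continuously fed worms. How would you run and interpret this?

Light output in this assay depends largely on luciferin swallowed by the worm. Pumping is slow without food and rises within minutes of meeting bacteria, so refeeding should increase substrate delivery.

The addition itself could conceivably mimic that response. However, both solutions contain 100 μM luciferin, so its concentration stays constant, and one worm cannot appreciably deplete 100 μl in two hours. Fresh substrate therefore offers almost no gain. Pipetting may briefly alter pumping, but this should affect only the first reading or two. It would have to persist for much of two hours to be confused with feeding, which is unlikely.

The bacteria, at a final 10 g/litre, will scatter light and consume oxygen, and the doubled volume may alter light collection. These effects could change the apparent size of the response, but losses would have to offset a likely severalfold increase in intake to hide it. That is unlikely in shallow wells over this period, and fed worms at the same final volume and density provide a suitable reference.

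For the run, wash the adults free of bacteria, starve them for an hour and place them in white plates at about 20 °C, with worm-free blanks. Keep the fed controls in 10 g/litre bacteria and top them up with the same mixture when the others receive food. Giving some starved wells only buffer with luciferin is a cheap way to measure the handling effect. Add all liquids gently at plate temperature, then compare each worm's blank-subtracted signal after addition with its last foodless hour.

The expected trace is low during fasting, then rises within the first few readings after food and remains near the fed level, possibly overshooting initially. Buffer-only wells should stay low. That sustained rise can be read as resumed feeding, with its timing resolved to about five minutes.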